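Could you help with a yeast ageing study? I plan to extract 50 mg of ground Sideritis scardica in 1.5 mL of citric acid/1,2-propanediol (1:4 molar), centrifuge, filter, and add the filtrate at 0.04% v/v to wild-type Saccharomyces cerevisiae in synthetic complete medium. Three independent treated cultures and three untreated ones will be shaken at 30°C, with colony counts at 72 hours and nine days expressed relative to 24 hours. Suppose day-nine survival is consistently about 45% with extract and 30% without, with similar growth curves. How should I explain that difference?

The treated cultures receive solvent as well as herb, since neither citric acid nor propanediol is removed by centrifuging or filtering. Assuming a density near 1.2 g/mL, the dose supplies roughly 1 mM citric acid and 4 mM propanediol, together almost 500 μg/mL. The herb contributes the extract of only 13 μg/mL of powder, probably a few μg/mL of dissolved material. Solvent therefore outweighs plant compounds by a hundredfold or more.

Could that much solvent shift survival by 15 points? Chronological ageing in weakly buffered synthetic complete medium is sensitive to acidity and nutrient conditions. One millimolar citric acid will buffer the culture's acid output only slightly, but it can lower the starting pH and greatly exceeds the medium's micromolar iron and copper, which it binds. Propanediol is osmotically negligible at this dose, although it could be slowly metabolized. Modest changes in stress adaptation or metal availability could accumulate over nine days without altering growth curves. Their direction is uncertain, but an effect of this size is plausible, as is one from the plant phenolics.

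The result would show that the whole preparation raises day-nine survival from about 30% to 45%, but it could not be credited to Sideritis. Separating the two requires cultures given 0.04% of the same solvent batch, heated, centrifuged and filtered identically without herb, with medium pH followed in all groups. Solvent-only survival near 45% would point to the solvent, survival near 30% would support a plant effect, and an intermediate value would suggest that both contribute.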